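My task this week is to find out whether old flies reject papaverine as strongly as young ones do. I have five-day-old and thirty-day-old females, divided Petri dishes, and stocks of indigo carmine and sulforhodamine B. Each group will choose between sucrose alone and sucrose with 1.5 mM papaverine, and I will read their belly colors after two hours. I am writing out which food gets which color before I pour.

My instinct is to balance the colors across dishes, but papaverine can make indigo carmine fade from view. Blue papaverine meals could go unseen, making either age group appear more averse and less willing to eat than it is.

Every test dish therefore gets sulforhodamine B with papaverine and indigo carmine with plain sucrose, without swapping. I will measure dye preference at both ages on papaverine-free dishes. I have no figure for how much blue is lost, so I will also watch spare blue food, with and without papaverine, through storage and feeding.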